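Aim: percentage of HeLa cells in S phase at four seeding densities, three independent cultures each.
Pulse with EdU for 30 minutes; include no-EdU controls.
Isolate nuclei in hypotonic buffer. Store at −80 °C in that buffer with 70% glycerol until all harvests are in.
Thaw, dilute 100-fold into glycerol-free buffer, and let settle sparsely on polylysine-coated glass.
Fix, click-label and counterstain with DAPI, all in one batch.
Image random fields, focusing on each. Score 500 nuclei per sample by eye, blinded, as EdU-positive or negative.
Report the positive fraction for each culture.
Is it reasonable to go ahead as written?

EdU taken up during the pulse becomes covalently incorporated into DNA, so it cannot leak out during hypotonic lysis, storage or dilution. Lysis also disperses the nucleotide pool, effectively ending incorporation. From then on, the fraction can change only if positive and negative nuclei are lost or misread at different rates.

At isolation, mitotic cells without a nuclear envelope yield no nucleus and leave the denominator. They are normally a few percent of an asynchronous HeLa culture. Losing 4% of cells, all negative, would turn a true 35% into about 36.5%, a shift smaller than the counting error of roughly two percentage points on 500 nuclei.

In storage, ice could rupture nuclei, but 70% glycerol strongly suppresses ice formation, and the assay needs only recognisable nuclei containing their DNA. The glycerol could matter more at settling, because at that concentration it is dense and viscous enough to hold nuclei in suspension and perhaps select among them. However, the 100-fold dilution leaves 0.7%, which behaves essentially like ordinary buffer. Nuclei from every stage of interphase will sink the short distance to the glass, where polylysine holds them by a charge interaction unrelated to EdU. Losses during washing should therefore reduce numbers without appreciably changing the proportion.

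At labelling, the incorporated alkyne is still available, and a single batch gives every density the same click reaction. The no-EdU controls establish background. Nuclei that entered or left S phase during the pulse may be dim, but thirty minutes is short relative to an S phase of about eight hours, so they are few.

At the microscope, a positive nucleus could be hidden by a neighbour or blurred into a negative. Sparse settling and focusing on each field address both possibilities, while random fields and blinding guard against selective scoring. The final fraction is reported per culture, which is the correct unit of replication.

No step is likely to distort the comparison materially, and the experiment can go ahead as written.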